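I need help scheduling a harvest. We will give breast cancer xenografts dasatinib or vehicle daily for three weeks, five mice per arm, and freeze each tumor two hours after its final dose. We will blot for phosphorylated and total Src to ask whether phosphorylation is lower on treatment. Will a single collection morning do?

You are timing a sample from the last of many doses, which can be deceptive because tissue may recover far more slowly than plasma clears. After weeks of dasatinib, xenografts can keep reduced phosphorylation of Src family kinases, substrates and other targets for one to three weeks. The reason is unknown.

That upsets a schedule only when it relies on the effect having worn off. Yours samples during exposure and asks about the treated state, which is just what a conventional comparison with vehicle measures.

One morning will do. Stagger the final doses so that each mouse gets its two hours, alternate between arms, and freeze each tumor as soon as it is out.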